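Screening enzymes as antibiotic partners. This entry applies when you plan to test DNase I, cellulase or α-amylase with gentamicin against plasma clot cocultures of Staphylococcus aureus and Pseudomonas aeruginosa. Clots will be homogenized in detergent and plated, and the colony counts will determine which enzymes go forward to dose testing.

The usual screen compares drug with drug plus enzyme, but all three enzymes raise S. aureus counts in this model, so it can discard a good candidate.

1. Include untreated and enzyme-only clots as well. They reveal the enzyme's own shift. Do not subtract it, as that could erase real growth.
2. Total each species per clot, including antibiotic-free washed cells from fluids and rinses. Released cells are survivors too, and shrinking clots inflate per-gram figures.
3. Divide a washed, enzyme-free homogenate between enzyme and buffer, keeping exposure too short for growth. Examine both microscopically and plate them, because plates score a clump and a single cell alike.
4. If both show few clumps and similar counts, accept higher counts as probably real. If clumps persist, try more vigorous dispersal.
5. If clumps shrink and counts increase, your processing undercounts. Start by trying a short digestion or mild sonication on washed samples from all arms, confirming that already dispersed cells survive it.
6. Select enzymes using counts from suspensions with matching clump sizes.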